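# Vary steroid delivery before scoring a bacterium as negative

Some aerobic actinobacteria grow on or metabolize cholesterol or testosterone only when the medium contains a suitable carrier. On cholesterol, a strain may need tyloxapol, need methyl-β-cyclodextrin, accept either or need neither. Delivering every steroid in one way can therefore make you miss real degraders. Trying both carriers recovers activity that a single condition misses.

1. Test each strain–steroid pair in mineral medium with no carrier, with methyl-β-cyclodextrin and with tyloxapol. If flasks are limited, start with one condition and retest negatives in the other two.

2. Try 0.5–1 mM steroid with 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol. These starting amounts are not established optima, so check that each strain tolerates the carrier on a known substrate, and lower the dose if growth suffers.

3. Run duplicates with steroid-free and uninoculated controls containing the same carrier and medium. Measure protein, and extract whole cultures for steroid and metabolites so that undissolved or cell-bound steroid is counted. Growth or metabolism that clearly exceeds the controls only with a carrier shows that the carrier helps, but not why.

4. Retest remaining negatives with an additional organic substrate, again with and without each carrier. Some strains need both extra substrate and a carrier to remove cholesterol. Score this as metabolism. Score growth on the steroid only when cultures without extra substrate remove steroid and gain more protein than the steroid-free control, since the carrier itself might feed cells.

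Carriers probably help by making poorly soluble steroids available to cells, but this explanation is not established, and why strains need different carriers is unknown. Toxicity is another possibility: a carrier might inhibit one strain or protect another from free steroid. Trying both carriers helps in either case.

Solubility is a rough guide. Expect a carrier requirement most often with cholesterol and occasionally with testosterone. However, a strain can grow on cholesterol unaided yet need cyclodextrin for the more soluble testosterone.

Start without a carrier for cholate and for proteobacteria on testosterone. These cases generally need none, although some strains need extra substrate. Some steroid degraders, including various proteobacteria, remain negative on cholesterol despite changes in conditions. Whether this advice extends to other steroids, other carriers, anaerobes or mixed communities is not established.

If your first condition gives a reproducible, controlled positive, it is enough for that strain–steroid pair, so use it and report it. Otherwise, try the remaining delivery conditions and then extra substrate. If all stay negative, report metabolism as not detected under the conditions tried.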